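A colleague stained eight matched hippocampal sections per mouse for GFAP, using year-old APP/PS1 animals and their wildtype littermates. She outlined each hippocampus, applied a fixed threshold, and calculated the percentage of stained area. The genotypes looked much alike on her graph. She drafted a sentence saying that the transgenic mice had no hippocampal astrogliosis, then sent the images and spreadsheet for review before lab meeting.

The draft conclusion goes beyond what she measured. At this age the line carries plaques, and astrocytes can form GFAP-rich clusters around them while losing GFAP in the tissue between. A single hippocampal percentage blends these changes, so it can match wildtype or even drop below it despite focal astrogliosis.

She should run her existing masks through Analyze Particles, keeping objects of at least 1400 µm², without watershed or hole filling. That cutoff is provisional until pilot images show that it keeps clusters and drops most lone astrocytes, and it must be settled before she compares groups.

For each mouse, clustered coverage is 100 × summed retained area / summed region area. It belongs beside total coverage for the whole hippocampus, dentate gyrus, CA, and stratum lacunosum-moleculare, since regions can disagree. A rise in clustered coverage with a flat total would suggest focal astrogliosis.

This pattern is not universal, and most laboratories report increased totals. She should inspect the masks over her originals and test neighboring settings before rewriting the sentence.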